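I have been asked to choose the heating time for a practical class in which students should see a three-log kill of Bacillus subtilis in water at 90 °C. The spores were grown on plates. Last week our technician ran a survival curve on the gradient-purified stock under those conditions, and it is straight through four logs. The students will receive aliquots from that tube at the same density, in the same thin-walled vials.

A hasty calculation would give too short a time if the curve came from purified spores and the class heated lightly washed ones. Cruder spores withstand wet heat longer, particularly when plate-grown, even within one harvest. But my students are getting the very stock that was measured, so there is no difference in purity to allow for. I can use the existing curve. It is straight beyond my target, so I will take D = −1/slope, multiply by three, and add the usual warm-up time and margin.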